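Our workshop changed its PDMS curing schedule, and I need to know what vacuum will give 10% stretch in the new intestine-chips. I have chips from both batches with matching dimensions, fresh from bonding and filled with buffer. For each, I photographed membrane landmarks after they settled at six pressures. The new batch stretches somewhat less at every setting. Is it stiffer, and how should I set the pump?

Most people would plot steady strain against vacuum and compare slopes, and that is the right approach here.

It falls short when the aim is to assess an epithelium inside the chip. A soft cell layer can leave static stretch unchanged while noticeably slowing recoil, which makes recovery time against a stripped chip useful. Reports on that effect are mixed, so you would need to check it in your own cultures. Your chips contain only buffer, however, and the device's stiffness is exactly what you want to know.

Calculate ε = (L − L₀)/L₀ from each photograph, where L₀ is the landmark spacing at rest. For each chip, fit ε = cP, with P as the vacuum magnitude, and check that the points follow a line. If the new batch has a lower c by more than chip-to-chip scatter, it is stiffer. Set the pump to P = 0.10/c, or interpolate from the measured curve if it bends. Then confirm on a few new chips that this setting delivers 10%.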